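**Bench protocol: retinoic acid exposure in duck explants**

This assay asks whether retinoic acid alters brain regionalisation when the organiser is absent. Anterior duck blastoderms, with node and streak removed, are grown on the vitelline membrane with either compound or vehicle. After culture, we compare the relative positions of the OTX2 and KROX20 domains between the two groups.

1. Clear away fluid and press the cut edges together in both groups. Separated, loosely confined halves can collide and grow back into the gap, displacing OTX2 behind KROX20 and imitating a drug effect.
2. Encircle each explant closely with membrane burns from a soldering iron at about 250°C. This limits spreading while the midline heals.
3. Confirm contact and note anterior, so order is scored against the original axis.
4. Film vehicle-only pilots to check closure and burn distance, because the evidence consists only of chick examples.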